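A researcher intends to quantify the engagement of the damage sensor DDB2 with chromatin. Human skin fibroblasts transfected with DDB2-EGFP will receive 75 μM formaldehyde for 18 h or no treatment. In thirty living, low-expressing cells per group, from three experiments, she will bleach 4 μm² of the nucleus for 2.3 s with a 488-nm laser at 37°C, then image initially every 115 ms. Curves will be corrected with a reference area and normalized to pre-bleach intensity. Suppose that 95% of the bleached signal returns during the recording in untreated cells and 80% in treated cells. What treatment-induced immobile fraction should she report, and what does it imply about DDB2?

Fluorescence returns as unbleached molecules replace bleached ones, so the signal that fails to return represents protein held in place over the recording. With the curves corrected against the reference area, that is 5% in untreated cells and 20% in treated cells.

Could formaldehyde be immobilizing the EGFP tag itself? It would have to anchor about one molecule in seven through the tag. However, 75 μM is roughly 4,000 times below the 1% used for crosslinking, and living cells continually metabolize formaldehyde. EGFP has no appreciable affinity for chromatin and diffuses across a spot this size in a fraction of a second, so even a modest slowing would leave the final recovery unchanged. The tag is not a credible explanation.

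She should report a treatment-induced immobile fraction of 15% (20% minus 5%). This implies that about an extra seventh of the DDB2 pool is engaged with chromatin for longer than the recording, consistent with its binding formaldehyde-induced DNA damage, while most of the protein remains mobile.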